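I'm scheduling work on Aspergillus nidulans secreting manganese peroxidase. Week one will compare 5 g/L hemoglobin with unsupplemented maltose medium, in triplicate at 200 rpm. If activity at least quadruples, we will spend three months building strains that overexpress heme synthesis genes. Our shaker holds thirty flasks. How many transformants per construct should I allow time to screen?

Before counting transformants, look at what triggers those months. It is a comparison between a whole package and nothing, which cannot tell contents from packaging. Fly physiologists meet this when the Gal4 driver, used to express a gene in muscle, alters synaptic responses with no such gene present.

Your packaging is globin. If protein alone clears your threshold, you could screen any number of strains for relief of a nonexistent bottleneck.

I can only suspect this in A. nidulans, and even the A. niger evidence is mixed. There, though, heme-free soy or milk can rival hemoglobin, including in strains lacking the protease regulator prtT, and hemin may be useless. Albumin gives only a modest lift, so on its own it can send you toward heme anyway.

Expand week one to include 5 g/L soy, 7.5 g/L skim milk, fresh hemin and soy plus hemin. With your two conditions, that makes eighteen flasks. Sample daily for four days, and book the heme screen only if hemin improves the titre.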